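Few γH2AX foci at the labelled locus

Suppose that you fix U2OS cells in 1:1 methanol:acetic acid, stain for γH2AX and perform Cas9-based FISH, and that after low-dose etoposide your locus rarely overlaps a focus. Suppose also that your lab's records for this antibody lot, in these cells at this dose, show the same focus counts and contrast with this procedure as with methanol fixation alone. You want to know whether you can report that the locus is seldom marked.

The telling detail is the match with methanol alone, obtained with your antibody, your cells and your dose. Acid fixation before staining can remove most γH2AX foci in U2OS cells, with histone extraction the best guess at why. Where that loss occurs, the remedy is to fix in methanol and complete both antibody steps before the acid. The outcome is not the same in every lab, which is why each antibody needs a local comparison. Yours has passed one under mild damage, where a loss shows most clearly. Your fixation is not hiding foci, so examine the low overlap in the ordinary way.

1. Keep your current preparation. Fix in fresh, ice-cold 1:1 methanol:glacial acetic acid for 20 minutes at −20°C, and wash three times in PBS.
2. Block in 1% BSA for 1 hour at 37°C. Incubate with primary antibody overnight at 4°C and fluorescent secondary for 1 hour at room temperature, then perform FISH.
3. Process untreated cells alongside the treated ones, and confirm that etoposide raises the number of foci across the nucleus. This shows that the treatment worked.
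4. Check that FISH spots are clear and that the channels are aligned, since an offset can conceal real overlap.
5. Choose thresholds on fully processed samples, and fix the distance that counts as overlap before scoring.
6. Estimate chance overlap by placing spots at random within each nucleus. A low dose produces few foci, so any one locus may rarely meet one.
7. Compare the measured fraction with that baseline and with untreated cells, across independent cultures.

Repeat the fixation comparison if you change the antibody or cell line. For this experiment, leave the order as it is and, if these routine controls pass, report that the locus seldom carries γH2AX at this dose.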